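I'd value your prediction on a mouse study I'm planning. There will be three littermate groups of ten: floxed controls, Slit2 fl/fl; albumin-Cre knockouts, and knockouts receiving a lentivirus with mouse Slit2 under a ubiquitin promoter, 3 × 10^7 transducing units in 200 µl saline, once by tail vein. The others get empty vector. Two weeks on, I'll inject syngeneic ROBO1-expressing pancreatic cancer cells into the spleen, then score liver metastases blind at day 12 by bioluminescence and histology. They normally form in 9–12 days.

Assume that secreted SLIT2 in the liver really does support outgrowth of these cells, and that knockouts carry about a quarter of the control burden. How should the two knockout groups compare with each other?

Your two knockout groups share genotype, lentiviral exposure and tumour challenge, so the comparison depends on whether the vector puts enough SLIT2 in the liver for long enough.

You need expression from day 14 to day 26 after dosing, and it could in principle fade. However, lentivirus integrates, adult liver turns over slowly, and the ubiquitin promoter generally sustains expression over such a period. Immune clearance of transduced cells is the more credible route to loss, and empty vector would not control for a response to the transgene. But your mice lack Slit2 only in the albumin-Cre lineage and still make it elsewhere, so they should tolerate the mouse protein. Expression would have to collapse before or early in outgrowth to erase the rescue, which is unlikely.

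The other difference is where the protein comes from. Assuming the usual VSV-G envelope, tail vein delivery reaches mainly liver and spleen, but 3 × 10^7 units against roughly 10^8 hepatocytes will transduce only a minority, with much going to Kupffer and endothelial cells. That would be serious for a protein that acts only inside the cell making it. SLIT2 is secreted, and those sinusoidal cells sit where the tumour cells arrive, so they can be useful sources. Because it binds heparan sulfate and tends to stay local, coverage may be patchy, which is more likely to limit the rescue than abolish it. Measuring liver SLIT2 at harvest will help you interpret its extent.

I expect the knockouts given Slit2 virus to carry clearly more metastatic burden than the empty-vector knockouts, by both bioluminescence and histology. They should move from about a quarter of the control burden towards the floxed level, although they may not reach it.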